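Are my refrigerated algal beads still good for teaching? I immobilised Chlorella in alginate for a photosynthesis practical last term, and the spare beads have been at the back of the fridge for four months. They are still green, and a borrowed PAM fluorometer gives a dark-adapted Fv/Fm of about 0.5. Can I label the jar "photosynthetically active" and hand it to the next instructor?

That label could promise photosynthesis from beads that have no measurable electron transport. Green pigment and a respectable Fv/Fm can both survive long storage, and neither tests whether electrons keep flowing under illumination. I cannot say how often this happens in Chlorella beads, but your fluorometer can check yours in minutes.

Dark-adapt a few beads for at least five minutes, hold them in a fixed position and run a rapid light curve. Use nine 20-second steps, ending bright enough to saturate freshly made beads. For each irradiance E, take the fluorescence F and the saturating-pulse maximum Fm′, then plot relative electron transport, 0.5 × E × (Fm′ − F)/Fm′, against E.

Use your label only if transport is measurable, and compare with fresh beads to see how strong it is. If nothing registers, verify the instrument with a filtered blank and active algae. Then retest over a week or more in good growing conditions, as the cells could be dormant. Without a curve, all you can tell the instructor is that variable fluorescence remains.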